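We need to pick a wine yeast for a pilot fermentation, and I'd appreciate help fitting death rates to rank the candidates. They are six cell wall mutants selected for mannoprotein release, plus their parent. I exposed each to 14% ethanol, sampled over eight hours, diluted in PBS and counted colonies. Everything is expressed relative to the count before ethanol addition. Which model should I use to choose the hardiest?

Your ranking depends on whether these strains tolerate the trip to the plate, so settle that before fitting. Wall mutants may be osmotically fragile, and ethanol injury could make dilution more lethal. Writing d for the proportion that survives dilution gives:

Observed survival at time t = actual survival × d(t) / d(0).

A constant loss disappears, but one that grows during exposure gets fitted as ethanol killing. That could reorder your candidates while every curve still fits well.

Begin with unexposed, early and late samples of each strain. Dilute them in parallel in PBS, fresh medium and sterile 1 M sorbitol. Spread after 20 minutes, or your longest bench delay, and express the colonies as a fraction of those from medium.

If PBS gives full recovery everywhere, keep your data. Otherwise, collect new time courses for all seven strains in sorbitol, assuming it recovers them well, and plate without delay. Then fit log survival against time, comparing slopes where the decline is linear.

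This precaution is extrapolated from trehalose-deficient Candida, so only your recovery test can show whether it matters here.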